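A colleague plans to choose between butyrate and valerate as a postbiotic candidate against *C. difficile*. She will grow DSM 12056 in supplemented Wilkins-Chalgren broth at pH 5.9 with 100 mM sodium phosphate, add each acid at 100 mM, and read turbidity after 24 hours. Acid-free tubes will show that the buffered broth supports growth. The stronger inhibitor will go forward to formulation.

The usual buffer-only control cannot reveal whether buffer and acid interact. Here, 100 mM phosphate is harmless alone, yet it makes otherwise harmless succinate strongly inhibitory. It also accompanies lower turbidity with butyrate and valerate, so her ranking might depend on it.

She should grow cultures with and without each candidate at 0, 10, 50 and 100 mM phosphate, compare within each level, and measure starting and final pH. If inhibition shifts and pH doesn't explain it, she should try weaker or different buffer, choosing her candidate only once pH holds and the shift disappears.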